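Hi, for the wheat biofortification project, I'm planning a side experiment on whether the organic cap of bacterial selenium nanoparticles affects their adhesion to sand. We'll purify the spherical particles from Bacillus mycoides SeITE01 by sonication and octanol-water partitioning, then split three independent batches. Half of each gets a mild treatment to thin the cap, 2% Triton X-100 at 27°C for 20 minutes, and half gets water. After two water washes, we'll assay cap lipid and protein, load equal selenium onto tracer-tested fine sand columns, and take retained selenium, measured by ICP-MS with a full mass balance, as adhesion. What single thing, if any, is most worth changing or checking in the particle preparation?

We want retained selenium to report stickiness to sand, so let's see what else the treatment could change. Twenty minutes in nonionic detergent at 27°C should neither dissolve elemental selenium nor appreciably recrystallize the spheres. The lipid and protein assays will show whether the cap thinned, while the tracer tests and mass balance cover poor packing and lost material.

Could Triton carry over? We start at 20 g/L, and if each spin leaves 2% of the liquid, two washes and a final resuspension bring us to about 0.2 mg/L, roughly a thousandth of the critical micelle concentration. Some may remain bound as part of the treated surface, but free detergent is unlikely to dominate the column.

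Next comes size. The cap helps keep these particles apart, and we are thinning it and then pelleting them three times. Results after detergent treatment are mixed, with some labs seeing larger particles and others no significant change. Assuming 200 nm spheres and 200 µm grains, the diameter ratio is 0.001. Straining at grain contacts starts to matter at ratios of a few thousandths, as a rough rule, so clusters of just 1–2 µm reach that range. Selenium is also dense: a single sphere settles at about 0.3 mm per hour, but such clusters can settle ten or more times faster, crossing a pore in about a minute or less. Modest aggregation could thus change retention substantially without any change in affinity for sand. Equal selenium loading and a perfect mass balance would not expose this, and all three batches could reproduce it.

The main risk is that we mistake aggregation for adhesion, so the one check to add is the particle size distribution of both halves after the final wash. We should use dynamic light scattering in the actual column feed solution, at the start and end of loading. If the sizes match and remain stable, we can proceed as planned. If the treated half is larger, we need to redisperse or fractionate both halves to matching sizes before reading retention as adhesion.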